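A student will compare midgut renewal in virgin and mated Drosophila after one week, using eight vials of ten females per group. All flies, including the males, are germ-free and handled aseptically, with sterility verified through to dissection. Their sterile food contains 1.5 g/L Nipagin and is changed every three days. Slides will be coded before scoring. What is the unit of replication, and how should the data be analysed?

Model answer: Expectation could sway the scoring, but coded slides prevent this. The design does allow a treatment to reshape the habitat, which can leave controls exposed to a stress that treated animals escape. With ordinary flies, virgin food can become slimy, probably for lack of larval churning, and microbial stimulation then lifts renewal towards the mated level.

That sequence requires living microbes. These vials contain none, so no film can grow, and the recipe and transfer interval can stand.

The replicate is the vial, since its occupants share an environment, giving eight per group. Average the renewal scores within each vial, then estimate the mated/virgin ratio and its confidence interval from those averages. An interval wholly above one supports an increase. A claim of no appreciable effect requires an interval that excludes a meaningful change, defined in advance.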